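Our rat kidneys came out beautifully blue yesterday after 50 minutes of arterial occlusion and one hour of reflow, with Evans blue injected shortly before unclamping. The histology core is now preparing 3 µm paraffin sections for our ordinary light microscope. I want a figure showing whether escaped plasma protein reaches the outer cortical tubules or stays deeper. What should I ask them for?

Ask for albumin immunohistochemistry and an adjacent unstained slide. In sections this thin, brightfield can miss leaked Evans blue entirely, however dark the organ was. Map tubules with albumin in their lumens or spread through their cytoplasm, leaving out vessels and small reabsorption droplets. Have the core quench peroxidase and include antibody-free controls, since hemoglobin also produces brown signal. Use whole-kidney color to show gross leak, and blue red cells on the unstained slide to show where blood returned. Evidence for this mismatch is slim, so compare the two slides yourself.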